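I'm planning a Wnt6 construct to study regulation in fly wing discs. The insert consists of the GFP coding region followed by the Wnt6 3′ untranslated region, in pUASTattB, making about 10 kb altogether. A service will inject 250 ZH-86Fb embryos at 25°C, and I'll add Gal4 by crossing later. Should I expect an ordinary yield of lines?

Best answer: Size is no obstacle, as 10 kb is routine for phiC31.

What catches the eye is a powerful gene's name behind a supposedly quiet promoter. Faint background expression can have outsized effects if something amplifies it. Pichia yeast, for instance, can give maximal staining for a secreted protein without inducer, probably because a small output accumulates and saturates detection.

In flies, untagged Wnt6 and several of its relatives can kill injected animals without Gal4, probably because the hsp70 promoter leaks active ligand. People expressing those should start with insulated vectors and check survival, since experience varies, at least for Wg.

Your insert, though, contains no Wnt coding sequence. Any leak will produce a little GFP, with no signalling activity for development to amplify. Expect the usual yield, and send the pUASTattB construct for a normal batch.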